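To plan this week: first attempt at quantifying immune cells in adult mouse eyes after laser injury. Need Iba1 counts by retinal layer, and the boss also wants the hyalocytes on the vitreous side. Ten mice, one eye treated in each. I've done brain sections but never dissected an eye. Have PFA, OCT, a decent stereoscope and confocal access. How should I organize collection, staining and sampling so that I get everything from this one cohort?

I'd flat-mount the retinas, since one confocal stack captures both the retinal layers and the hyalocytes on the inner surface. Practice on spare eyes first, because pulling off the vitreous takes hyalocytes with it.

Mark the dorsal cornea, enucleate both eyes, puncture the cornea and fix in 4% PFA for an hour at room temperature. Under PBS, remove the cornea and ease out the lens, snipping attached vitreous. Separate the retina and make four radial cuts. Keep the RPE/choroid too, as subretinal cells often stay on it.

Block in 5% serum with 0.3% Triton, then incubate in Iba1 (about 1:500) for three days at 4°C and secondary overnight. Add DAPI for layers and isolectin B4 for vessels. Mount vitreous side up with spacers.

Take stacks at 1 µm steps, starting above the surface, at lesions, fixed distances away and matching sites in the untreated eye. Count somata per mm² in the ganglion cell, plexiform, nuclear and subretinal layers, averaging per mouse. Score cells above the inner limiting membrane as presumptive hyalocytes, since recruited macrophages also express Iba1.

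If practice eyes keep losing vitreous, or lesions obscure the layers, reserve four pairs for sections. Leave the lens in, cryoprotect in 30% sucrose, embed in OCT and cut at 20 µm onto charged slides.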